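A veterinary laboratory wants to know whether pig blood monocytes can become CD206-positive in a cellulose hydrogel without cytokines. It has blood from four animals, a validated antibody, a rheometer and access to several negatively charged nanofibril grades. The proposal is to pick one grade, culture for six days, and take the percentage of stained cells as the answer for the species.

A low percentage from one arbitrary grade could be blamed on the pig when the gel was responsible. That percentage reflects the donor, the stiffness, the amount of charge and the group carrying it. With human cells, the group matters greatly: phosphate yields roughly twice the positive fraction of carboxylate and three times that of sulfate. Phosphorylated fibrils are therefore the first choice.

To isolate the group's effect, hold the other factors steady. Split each animal's cells across gels of similar substitution, and adjust solids until storage moduli match at 37°C, since equal concentrations give unequal stiffness.

Stiffness depends on solids, so additions must be small. Start with autoclaved 0.5% phosphorylated gel. One volume of 10× PBS into 19 retains 19/20 of the concentration, and one volume of concentrated cells into 20 retains 20/21. The result is 0.5% × 19/21, or about 0.45%.

The human evidence is limited, and transfer to pigs is unestablished. Check day-six viability and CD206 against each animal's unstimulated and cytokine-treated cells.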